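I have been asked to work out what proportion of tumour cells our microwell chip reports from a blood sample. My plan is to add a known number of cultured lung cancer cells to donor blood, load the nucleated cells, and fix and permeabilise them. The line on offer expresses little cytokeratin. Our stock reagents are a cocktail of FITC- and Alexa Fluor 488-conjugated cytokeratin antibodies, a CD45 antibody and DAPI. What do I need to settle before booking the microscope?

The stain comes first. With low-cytokeratin lung lines spiked into blood and read on a microwell chip, this directly labelled cocktail overlooks about nine cells in ten. I would be blaming the chip for cells that were sitting in its wells. Nor would a cytokeratin-rich control warn me, since the cocktail finds most of those cells.

I need indirect staining, meaning unlabelled antibodies followed by a fluorescent secondary. I will apply clones CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes. Next come Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE clone 5B1 at 1:11 and DAPI at 0.5 µg/mL for 20 minutes. Both incubations are at room temperature in PBS with 1% BSA, 0.05% Tween 20 and 1:10 Fc receptor block, with three washes after each. Because 5B1 is IgG2a, the secondary will leave it alone.

I can then expect to detect half to three-quarters of the cells, although the shortfall that remains is unexplained. I will order the unlabelled clones and count nucleated, cytokeratin-positive, CD45-negative cells.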